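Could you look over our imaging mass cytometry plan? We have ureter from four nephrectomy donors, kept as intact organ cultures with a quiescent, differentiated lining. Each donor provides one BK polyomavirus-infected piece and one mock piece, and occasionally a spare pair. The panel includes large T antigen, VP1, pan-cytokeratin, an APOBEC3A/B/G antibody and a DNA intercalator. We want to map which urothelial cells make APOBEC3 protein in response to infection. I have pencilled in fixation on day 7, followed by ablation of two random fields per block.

Move fixation to about day 21. This matters more than anything in the panel, because detectable APOBEC3 in intact urothelium accompanies the late, cytopathic stage, when infected cells are pushed out of the surface. A one-week schedule belongs to dividing cultures. Even on day 14, your viral channels could be bright across the epithelium while the APOBEC3 channel is nearly empty.

1. Fix each infected piece and its mock together at three weeks. Use any spare pair for a day 14 comparison.
2. Add an APOBEC3A-specific antibody, and check both APOBEC3 conjugates on known positive material processed in the same way.
3. Before paying for ablation, screen several levels with H&E and VP1 staining. You want nuclear inclusions, dissolving nuclei and VP1-positive cells leaving an otherwise intact epithelium. Plenty of infected cells should remain despite shedding.
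4. On adjacent sections, select fields covering extrusion sites with their surroundings, along with distant epithelium and mock tissue. Two random fields could miss such a focal response.
5. After segmentation, classify cells as viral antigen-positive, antigen-negative neighbours or distant cells. Compare each class with the donor's mock. Most APOBEC3-positive cells lack viral proteins, so gating on VP1 or large T antigen would discard most of the response.
6. Treat signal from the broad antibody alone as suggestive of APOBEC3B, without claiming proof.
7. Review the first donor before fixing the rest. If there is viral protein without extrusion or APOBEC3, go later, provided the mocks stay healthy. If the lining is mostly destroyed, go earlier.

The evidence for day 21 is limited and qualitative, and donor, dose or strain may shift the timing, so let the morphology guide you. Believe a negative only when late foci are present and the positive control works. Your maps will not establish mutagenesis or prove that antigen-negative cells are uninfected.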